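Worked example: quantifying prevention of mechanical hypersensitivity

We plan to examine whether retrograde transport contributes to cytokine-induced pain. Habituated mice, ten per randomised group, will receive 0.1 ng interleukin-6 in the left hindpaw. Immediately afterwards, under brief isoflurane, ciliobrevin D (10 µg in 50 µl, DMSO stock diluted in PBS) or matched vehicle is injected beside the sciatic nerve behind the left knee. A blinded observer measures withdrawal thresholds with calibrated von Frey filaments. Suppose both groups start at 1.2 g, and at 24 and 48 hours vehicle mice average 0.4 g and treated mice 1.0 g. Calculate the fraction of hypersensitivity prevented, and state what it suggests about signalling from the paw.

Von Frey testing reports sensitivity only in an animal whose nerve conducts and whose leg can withdraw. An injection beside the sciatic nerve could therefore mimic protection if ciliobrevin D acted as a local anaesthetic. However, a single dose would have to maintain a substantial, steady block for two days, whereas even long-acting conventional local anaesthetics wear off within hours in mice. A dense block would also tend to raise thresholds above baseline, and these remain slightly below it. Conduction block is an unlikely explanation, while the matched vehicle accounts for isoflurane, DMSO and the injection itself.

Ciliobrevin was developed in cultured cells, where access is easy and exposure continuous. An intact nerve has a sheath and a blood supply that limit both. The injected concentration is roughly 0.5 mM, around ten times that commonly used on cells, so temporary local inhibition is plausible. Distributed throughout a mouse, the same dose gives only roughly 1 µM, making systemic dynein inhibition unlikely. Incomplete access would reduce the observed protection and could not create it.

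Vehicle thresholds fall by 1.2 − 0.4 = 0.8 g, and treated thresholds by 1.2 − 1.0 = 0.2 g. The fraction prevented is (0.8 − 0.2)/0.8 = 0.75, or 75% on the gram scale at both times. This suggests that much of the sustained hypersensitivity requires a signal carried from the paw towards the sensory cell bodies by dynein-dependent retrograde transport. It does not identify the cargo or establish that the remaining 25% is independent of transport.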